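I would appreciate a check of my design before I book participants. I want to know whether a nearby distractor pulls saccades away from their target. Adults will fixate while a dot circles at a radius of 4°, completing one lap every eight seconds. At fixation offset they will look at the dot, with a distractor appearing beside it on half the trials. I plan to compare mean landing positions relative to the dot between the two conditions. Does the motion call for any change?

Your design can stay as it is. Motion becomes a problem for amplitude when the target travels faster, because saccades then land well inside the orbit. On a 12° radius, they lose about a quarter of their amplitude at half a revolution per second, which is roughly 38°/s. That is why a ceiling near 20°/s is worth piloting for faster displays.

Your dot takes eight seconds per lap, so it makes 0.125 revolutions per second. Its linear speed is 2π × 4 × 0.125, or about 3°/s. At that drift, gain (amplitude divided by radius) is close to its stationary value, and amplitude needs no special handling.

Calibrate the tracker as usual and shuffle distractor and no-distractor trials, with the same motion in both. Take the first saccade after the cue and express its endpoint relative to the dot's position at saccade onset. For each participant, calculate the difference between conditions in displacement toward the distractor's location, then test those differences across participants. Keep the speed you have chosen and book the sessions.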